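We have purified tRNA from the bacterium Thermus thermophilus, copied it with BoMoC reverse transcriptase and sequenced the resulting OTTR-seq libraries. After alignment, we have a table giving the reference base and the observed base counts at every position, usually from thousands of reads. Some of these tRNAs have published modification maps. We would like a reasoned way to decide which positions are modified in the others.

Begin with what produces a mismatch. The enzyme can misread a modified base, but it also makes errors at ordinary ones. Precursors may be incompletely modified, so set their reads aside. For each mature position, k non-reference reads out of n give a rate k/n that includes both sources.

In archaeal libraries made this way, background is higher at G and C than at A and U. Each base therefore needs its own baseline. Since most positions are unmodified, take the 75th percentile of that base's rates as t.

Binomial sampling with a flat prior gives the underlying rate a Beta(k + 1, n − k + 1) distribution. The probability that it lies below t is

p = BetaCDF(t; k + 1, n − k + 1).

Apply Benjamini–Hochberg adjustment across sites.

Now let n grow. Sampling uncertainty shrinks, while real differences in background between sites remain. Any unmodified site whose own error rate exceeds t eventually becomes significant, and does so again in replicates. We therefore need a minimum rate as well.

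That minimum must clear most of the background. Apparently unmodified G and C often exceed 5%, and they dominate GC-rich tRNAs, so the minimum must itself vary by base. **A high-confidence call requires adjusted p < 0.05 and a rate above 10% for G/C or above 5% for A/U.** Partial modifications overlap with noise, so retain weaker significant sites as moderate-confidence.

Errors also recur beside strong modifications and in short repeats. Learn these shadows from the mapped tRNAs and remove them, without rejecting sites for adjacency alone.

The argument does not fix the numbers, which were chosen empirically in archaea. For Thermus, plot log rates by base, separating known modifications, and raise any cutoff that much of the background exceeds. Confirm recovery of known signals such as m¹G37. Rates rarely identify chemistry, and pseudouridine, dihydrouridine and ribose methylations will largely be missed.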